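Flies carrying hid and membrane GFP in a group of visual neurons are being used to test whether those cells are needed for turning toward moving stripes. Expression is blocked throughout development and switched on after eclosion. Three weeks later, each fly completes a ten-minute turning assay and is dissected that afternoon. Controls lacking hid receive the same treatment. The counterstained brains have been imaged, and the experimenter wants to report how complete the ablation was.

Mean GFP in a fixed region and depth is approximately the product of the amount of labeled membrane M, its brightness b, and an imaging factor k. The neuropil counterstain is approximately k times a constant c. Their ratio is therefore R = Mb/c.

If ablated flies and age-matched controls share b and c, these cancel, giving loss = 1 − mean R(ablated) / mean R(control).

M includes living cells and uncleared debris, so this loss describes the moment of dissection. Applying it to an earlier time requires that M has barely changed in between. That assumption can fail when adult brains stand in for pupal ones. Hid-driven removal can take days, leaving perhaps half the signal two days after onset despite nearly complete adult loss. Drivers for developmental questions must therefore be compared within the developmental window.

Here, the process is a behavior measured hours before dissection, after three weeks of expression. M at testing is effectively M at imaging. The ordinary adult measurement is the right one, and the experimenter can report it directly.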